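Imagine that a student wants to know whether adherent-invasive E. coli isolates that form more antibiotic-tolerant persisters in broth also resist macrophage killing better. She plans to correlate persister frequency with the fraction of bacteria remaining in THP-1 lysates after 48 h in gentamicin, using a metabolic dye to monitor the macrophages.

**If the dye reads normal, does a small remaining fraction prove killing?**

No. Some such isolates depart alive from dying THP-1 cells without shifting the whole well's signal. Lysates from gentamicin cultures never record those bacteria.

**What should she measure as well?**

She needs the share released when counts are declining most rapidly. After two PBS washes, the last plated for carryover, she adds 1 mL of antibiotic-free RPMI for 2 h. She plates bacteria centrifuged from this medium, plus the well's 1% Triton lysate, and divides the first count by the total.

**What must she check before using that share in her analysis?**

Division in the medium, if it occurs, would exaggerate release, and absorbance would not reveal it. For each isolate, she gently spins macrophages out of spare supernatant taken at 20 min, then plates it immediately and after 2 h at 37 °C. A rise calls for a shorter window, starting with 20 min if release is detectable then. She should run the correlation with release shown beside every point, scoring no high releaser as cleared.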